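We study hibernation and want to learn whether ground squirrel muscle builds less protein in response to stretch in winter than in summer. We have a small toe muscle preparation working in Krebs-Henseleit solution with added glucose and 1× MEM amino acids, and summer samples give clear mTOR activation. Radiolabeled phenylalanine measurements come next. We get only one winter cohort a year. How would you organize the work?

Spend the summer proving that your bath lets stretch raise incorporation, and start with DMEM containing 25 mM glucose. With isolated mouse muscle, supplemented Krebs can leave mTOR activation intact yet conceal the whole synthesis response that appears in DMEM. If squirrels behave similarly, both seasons would look unresponsive. That is an extrapolation from sparse mouse evidence, so test it directly.

1. Compare stretched and resting summer muscles in oxygenated DMEM, replaced every 30 minutes. Don't count on extra leucine to fix Krebs, because the ingredient that matters is unknown.
2. Finish with 30 minutes in 2.7 mM phenylalanine carrying 10 µCi/mL ³H-phenylalanine.
3. Count the washed, acid-precipitated protein and a medium sample. The rate is (cpm/mg protein)/[(cpm/nmol phenylalanine) × 0.5 h].
4. Blot muscles incubated in the same medium, but accept the conditions only if the synthesis rate increases.
5. Use that increase and its scatter to size the winter cohort. Keep the bath identical across seasons, with resting controls in each, and compare the stretch effects.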